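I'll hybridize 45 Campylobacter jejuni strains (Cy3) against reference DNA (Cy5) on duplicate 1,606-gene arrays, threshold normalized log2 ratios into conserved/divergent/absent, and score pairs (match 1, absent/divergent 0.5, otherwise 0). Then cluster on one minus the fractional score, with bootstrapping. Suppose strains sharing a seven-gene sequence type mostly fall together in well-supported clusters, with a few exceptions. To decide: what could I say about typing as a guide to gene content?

Each strain's whole genome is labelled, but only fragments with a partner among the 1,606 probes stay on the slide. Genes missing from the reference, including alternative capsule genes, plasmids and integrated elements, wash away. Two strains can therefore match as absent at a locus while carrying different replacements. The unseen portion might be roughly tens to a few hundred genes per strain. That is enough to rule out claims of identical genomes, but it does not undo agreement among the genes measured.

Retained DNA then becomes a ratio, reflecting both presence and sequence similarity, and the ratio becomes a category. Genes near a cutoff can switch categories, and the half score is a convention, so the analysis could influence the clusters. Bootstrapping would not expose a consistent bias of this kind. However, the scoring uses no sequence type information. To manufacture agreement, its errors would have to track an independently determined type across many genes. Borderline calls are more likely to blur groups or move a few strains, and reclustering with shifted cutoffs or continuous ratios would identify those cases.

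Finally, categories become distances. Universally conserved genes contribute no differences, so variable regions drive the tree. Neighbouring genes often move together, allowing one recombination event to count many times and inflate bootstrap support. This could explain an exceptional strain, but is unlikely to reproduce sequence type groupings throughout the collection.

The supported conclusion is that sequence type is a good but imperfect guide to the conservation, divergence and absence of reference genes in these 45 strains. Strains of one type usually share a broader genomic background, while the exceptions probably reflect gain, loss or replacement at loci such as the capsule, lipooligosaccharide and flagellar modification regions. Typing cannot guarantee any particular variable gene, and extending the claim to total gene content would require sequencing.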